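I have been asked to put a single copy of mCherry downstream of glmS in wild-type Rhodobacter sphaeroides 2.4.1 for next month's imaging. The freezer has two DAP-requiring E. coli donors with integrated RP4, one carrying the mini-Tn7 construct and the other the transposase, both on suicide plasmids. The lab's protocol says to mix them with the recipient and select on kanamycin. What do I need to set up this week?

That three-strain mix can leave me with empty plates in this species. I'll add a fourth strain carrying the helper pEVS104 from the start, also DAP-requiring so I can counterselect it. It looks redundant beside RP4 donors, yet it improves recovery for unknown reasons. In parallel, I'll give the recipient a pBBR1 plasmid constitutively expressing tnsABCD, since transient transposase is probably limiting. I'll grow that strain under selection, mate in the transposon, then grow integrants unselected and patch for plasmid loss. The evidence is limited, so I'll compare yields from both routes.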